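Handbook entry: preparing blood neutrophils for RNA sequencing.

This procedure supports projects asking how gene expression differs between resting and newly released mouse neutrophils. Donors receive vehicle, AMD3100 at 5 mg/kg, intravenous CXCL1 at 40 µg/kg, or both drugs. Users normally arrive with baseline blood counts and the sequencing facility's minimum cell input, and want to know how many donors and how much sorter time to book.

1. Schedule CXCL1 for 20 minutes after AMD3100. Giving both at once may seem to synchronize release, but it can cause rapid death, even in wild-type donors. The same amounts have been tolerated with this gap. Shorter gaps and the reverse order have no established safety.
2. Rehearse the staggered procedure in a few mice by your chosen routes. Support for the hazard is slight, largely from irradiated animals, and inconsistent across labs, so verify tolerability locally. Set humane endpoints, watch without interruption after CXCL1, and halt for distress.
3. Match all groups with timed vehicle injections, since handling can alter expression. Count time from the second injection.
4. Measure pilot counts before treatment and hourly for three hours, so that harvest can coincide with the peak.
5. Estimate cells per donor as baseline concentration × fold rise × blood volume × sorting recovery. Use 10 to 14 for the pair and about 8 for single drugs. The combination is roughly additive and will at most about double the yield.
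6. Divide the required input by that estimate and round up. Revise bookings from the pilot, because yields vary.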